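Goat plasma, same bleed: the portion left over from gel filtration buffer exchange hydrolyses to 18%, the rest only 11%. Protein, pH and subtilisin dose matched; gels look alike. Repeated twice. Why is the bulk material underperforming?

My best bet is that the column removed something small that hampers the bulk digest or its measurement. Plasma's salts and other small solutes can lower measured DH by this much, so 18% is probably closer to what the proteins can reach. Plasma's protein protease inhibitors travel with the other proteins through a desalting column, so they are unlikely to explain the difference. Which solute matters is uncertain, but there are three candidates.

1. The anticoagulant may be destabilising the enzyme. Citrate and EDTA bind the calcium that protects subtilisin, especially at 50 to 60 °C. Expect a similar start followed by an early plateau. Add calcium chloride to a few millimolar above the chelator's binding capacity, trying a small volume first because recalcified plasma can clot.

2. The DH may be reading low. In a pH-stat, plasma bicarbonate loses carbon dioxide and pushes the pH up, so less base is added for the same hydrolysis. This moves to first place if you use a pH-stat and the matching gels were of the final digests, though gels show small peptides poorly. Run an enzyme-free blank for each portion and measure both digests by OPA or TNBS, subtracting each one's own time zero.

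3. The exchange buffer may simply suit the digestion better, through its salt level or calcium content. If you only set the pH at the start, it may also hold pH better. Compare final pH values, and match the buffer if they differ.

Start with the amino group assay on any saved digests. If they agree, the bulk was digesting properly and only the measurement needs correcting. If the gap is real, run bulk, bulk plus calcium, exchanged plasma, and exchanged plasma with anticoagulant restored to its original concentration, sampling at 15, 30 and 60 minutes and at the end. Rescue by calcium together with a drop on restoring anticoagulant would settle it. With heparin plasma, skip that test and concentrate on the other two causes.

Whichever it is, the dependable fix is to dialyse or diafilter the bulk cold into the same buffer using a 10 kDa membrane, until the outgoing buffer's conductivity matches fresh. This changes the protein concentration, so recheck it before dosing. Don't count on dilution instead, since at a fixed enzyme-to-protein ratio it leaves the same amount of these solutes per unit of enzyme.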